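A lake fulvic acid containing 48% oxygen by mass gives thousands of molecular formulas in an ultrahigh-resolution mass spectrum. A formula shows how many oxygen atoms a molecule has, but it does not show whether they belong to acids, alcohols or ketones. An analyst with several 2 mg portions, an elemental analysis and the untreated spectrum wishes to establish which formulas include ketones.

Ketones are revealed by reductive amination, which turns each into a primary amine 1.0316 Da heavier. The usual habit of driving a reaction with a large excess fails here, because labeling rises and then falls with dose. Five times the optimum can give about half the nitrogen-containing signal, little better than a fifth of the optimum.

Scale the reagents to oxygen: 2 × 0.48 / 16 gives 0.06 mmol. In 1 mL of anhydrous methanol under argon, add 10 equivalents of ammonium acetate (46 mg) and, 30 minutes later, 2 of sodium cyanoborohydride (7.5 mg). Prepare fivefold lower and higher doses and replicate reagent-free controls too, since the unexplained decline is documented too narrowly to fix a universal recipe.

After 48 hours at room temperature, evaporate, redissolve at pH 2 in a fume hood (hydrogen cyanide can evolve), and perform solid-phase extraction. Select the dose that maximizes both nitrogen-containing signal in negative mode and extracted nitrogen. A week of stirring improves conversion but sacrifices carbon recovery. Counts remain approximate lower bounds and include any aldehydes.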